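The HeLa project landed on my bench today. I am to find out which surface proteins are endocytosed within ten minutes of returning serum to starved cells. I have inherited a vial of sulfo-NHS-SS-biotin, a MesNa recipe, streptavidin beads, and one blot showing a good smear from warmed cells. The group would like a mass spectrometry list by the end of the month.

Ordinarily I would strip, lyse and call everything on the beads internalized, but that also counts whatever MesNa missed on the outside. Ten minutes may allow so little uptake that this remainder rivals it.

HeLa residuals can be about 2% in one lab and under 0.1% in another, and uptake is no constant either. I need my own numbers. I'll stain fixed, permeabilized cells with fluorescent streptavidin and normalize the flow readings to unstripped cells. Never-warmed, stripped cells give me r, and the extra signal after warming gives me f. Then r(1 − f)/[f + r(1 − f)] tells me the contamination. If f were 5% and r were 2%, over a quarter would be background, which I couldn't accept.

In that case I'll put 25–50 µg/mL free streptavidin on the stripped, quenched, still intact cells for 30 minutes on ice. Five washes before lysis should stop it from masking my real cargo. Since this may not carry over between labs, I want to see the control fall to unlabeled levels with internal staining unchanged.

Either way, an identically processed never-warmed dish goes to the spectrometer for subtraction from each peptide.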